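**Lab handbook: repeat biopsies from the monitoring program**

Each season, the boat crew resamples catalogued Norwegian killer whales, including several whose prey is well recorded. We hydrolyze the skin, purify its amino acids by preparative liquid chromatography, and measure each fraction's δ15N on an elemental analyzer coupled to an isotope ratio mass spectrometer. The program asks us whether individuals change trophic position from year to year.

The material is whale skin, so the usual glutamic acid equation reads low on any instrument.

1. Calculate TP = 1 + (Pro − Phe − 3.1)/4.5, because proline gives plausible positions in this population.
2. Before reporting, verify that known feeders sit about one level above their diet, since success varies among laboratories. Repeat for each species and tissue.
3. Keep comparisons within one population and tissue, because species can be misranked.
4. Seek small shifts by clustering multi-amino-acid profiles, as both TP and threonine can miss them.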